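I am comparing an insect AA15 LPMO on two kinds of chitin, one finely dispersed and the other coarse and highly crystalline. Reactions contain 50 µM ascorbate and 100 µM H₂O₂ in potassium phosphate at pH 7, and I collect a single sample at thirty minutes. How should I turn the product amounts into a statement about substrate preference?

Your buffer could exaggerate the preference. Phosphate slows copper reduction around tenfold in some LPMOs and speeds their inactivation. Slow reduction lowers output only once re-reduction becomes limiting, which is likelier on poorly accessible chitin, where peroxide reoxidizes the copper more often.

Whether your enzyme responds is unknown, so repeat both substrates alongside pH-matched MOPS. Take early time points for initial rates. Raise ascorbate stepwise, since a shrinking buffer difference implicates reduction. Assess lifetime by adding enzyme to reactions that stall with peroxide present, where resumption signals inactivation. Report these three outcomes separately.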